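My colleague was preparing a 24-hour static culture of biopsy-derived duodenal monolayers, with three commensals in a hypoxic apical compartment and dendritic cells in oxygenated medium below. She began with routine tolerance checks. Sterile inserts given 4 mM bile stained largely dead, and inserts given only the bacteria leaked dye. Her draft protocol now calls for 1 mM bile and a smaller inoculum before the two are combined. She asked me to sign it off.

I would hold off, because she has not tested the condition she wants to use. Fasted-level bile can kill hypoxic epithelium, and unchecked commensals can overgrow and breach it, yet the two together can leave it intact. Demanding that each be harmless separately may reject a working model, and cutting bile may permit overgrowth. I recommend this pilot.

1. Use the original inoculum, the dendritic cells and the final oxygen conditions.
2. Run replicate wells at 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, both with and without bacteria. Add sterile 0 and 4 mM wells in air to reveal oxygen's contribution.
3. At 24 hours, perform live/dead staining, since dead sheets can look normal by brightfield or actin staining. Measure Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration).
4. Assay basal cytokines, including TNF-α and IL-10, and quantify each strain by viability qPCR. Check that damaged combined wells really received live bacteria, because a failed inoculation leaves bile unopposed.
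5. Judge combined wells against hypoxic wells with neither addition, setting margins from replicate variation. The bile-only and bacteria-only wells help explain the outcome, but they do not have to pass. This is the most important change to her protocol.
6. Adopt the passing dose closest to 4 mM, and do not lower it untested. A decline in a bile-sensitive strain disqualifies a dose only if she needs that strain.

Protection has a ceiling, so she should expect damage around 12 mM even with bacteria. If she needs higher doses, she can try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again.

The evidence is thin and the mechanism unsettled. She should confirm the dose for every donor and consortium, and retest with flow, longer exposure or strongly deconjugating strains.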